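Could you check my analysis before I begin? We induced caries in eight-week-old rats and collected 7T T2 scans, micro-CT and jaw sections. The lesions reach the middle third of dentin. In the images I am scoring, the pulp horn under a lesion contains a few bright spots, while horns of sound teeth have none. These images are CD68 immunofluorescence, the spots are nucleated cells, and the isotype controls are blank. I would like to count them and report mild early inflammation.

Go ahead with the counts. Brightness in a horn misleads when it is T2 MRI signal, because healthy rat horns are routinely bright on those scans without containing inflammatory cells. Your spots are antibody-labeled cells in sections, and both your sound teeth and your staining controls are negative, so the ordinary reading holds.

Outline the horn consistently, count CD68-positive cells per unit area on coded slides, and average within each rat before comparing carious with sound teeth. A sparse infiltrate fits middle-third lesions, and you can report it as mild early inflammation.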